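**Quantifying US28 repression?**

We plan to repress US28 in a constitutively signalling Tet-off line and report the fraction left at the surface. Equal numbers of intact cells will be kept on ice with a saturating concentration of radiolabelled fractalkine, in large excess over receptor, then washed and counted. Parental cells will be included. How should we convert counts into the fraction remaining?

**Best answer**

Internalisation is the usual concern with US28, but working on ice suppresses it.

Inferring receptor loss from a signal can mislead if some later step limits that signal. This probably explains why a tenth of the US28 still gives about half the inositol phosphate response. Your counts, though, come from ligand bound directly to receptor. With ligand saturating and in excess, each available site contributes equally, and losing half the sites halves specific binding.

Use the ordinary proportion. Subtract parental counts from both samples, then divide the repressed value by the untreated value. Average that ratio across independent experiments and report it as the fraction of surface binding sites remaining.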